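When you nail down an uncertain part of a model, its error moves into the parts you left loose. Brain imagers often assume that cerebrospinal fluid gives no signal in a blood flow scan. It does give some, and the fit hands that to nearby grey matter, overstating its blood supply.

Food chemists using NMR assign one decay shape to each crystal form of fat. They then find a form that X-rays say is absent, probably because its term mops up what another shape fails to describe.

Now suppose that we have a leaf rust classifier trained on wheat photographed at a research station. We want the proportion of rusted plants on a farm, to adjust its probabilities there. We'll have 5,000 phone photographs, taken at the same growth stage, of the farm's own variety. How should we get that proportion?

Any method that unmixes those scores, such as expectation-maximisation, treats borrowed templates as exact and makes the shares answer for every mismatch. The station's healthy and diseased scores are our assumed signals, and prevalence is our phantom crystal. A naturally yellower variety might therefore register as extra rust. That's only a suspicion, although in dengue diagnosis this algorithm generally overshoots, and even less biased simple averaging is unreliable.

So we take the proportion from confirmed diagnoses on that farm. Choose about 400 plants at random, without consulting their scores, and have a pathologist examine them. Adjust the classifier using that fraction, which is good to roughly five percentage points.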